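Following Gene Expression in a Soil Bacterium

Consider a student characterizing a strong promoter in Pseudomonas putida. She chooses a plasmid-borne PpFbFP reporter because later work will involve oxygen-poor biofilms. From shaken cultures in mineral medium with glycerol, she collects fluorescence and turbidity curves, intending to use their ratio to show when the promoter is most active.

The reporter needs validating first. In E. coli on minimal medium, abundant PpFbFP or EcFbFP can give declining ratios despite steady transcription, owing partly to degradation and perhaps to scarce flavin. Whether Pseudomonas behaves likewise must be tested. She should choose iLOV and grow it aerobically beside a GFP construct matched for promoter, vector, host, and medium. After subtracting the fluorescence/OD of nonexpressing cells, she should plot each ratio's logarithm against time during exponential growth. Only trends shared with GFP can be assigned to the promoter. Oxygen-poor measurements additionally require checking against mRNA.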